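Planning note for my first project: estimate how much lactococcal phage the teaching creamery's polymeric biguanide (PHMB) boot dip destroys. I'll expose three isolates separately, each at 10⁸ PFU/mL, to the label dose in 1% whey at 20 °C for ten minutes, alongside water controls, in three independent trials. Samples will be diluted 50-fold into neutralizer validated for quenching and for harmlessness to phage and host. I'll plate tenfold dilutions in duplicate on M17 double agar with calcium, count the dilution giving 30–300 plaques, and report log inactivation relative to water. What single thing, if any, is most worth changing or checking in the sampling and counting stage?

A plaque records one infectious unit that reached the plate, whether that is a single phage or a clump of hundreds. Your count will therefore fall if phage are destroyed, but also if they are bundled together or left behind in the tube.

Continued killing after sampling and inhibition of the lawn would both exaggerate inactivation, but your neutralizer validation covers them. The water controls account for ordinary handling losses. Counting range is adequate too: if you plate 0.1 mL of the neutralized sample, 30 plaques corresponds to 1.5 × 10⁴ PFU/mL in the exposure tube, so you can quantify about 3.8 logs of reduction and report anything greater as a bound.

Clumping needs more thought, because PHMB is a polycation and phage generally carry a net negative charge. At 10⁸ particles per mL, diffusion brings phage together on a timescale of tens of minutes, so clumping among themselves should cost only a fraction of a log. Whey protein, however, is far more abundant and is also mostly negatively charged near neutral pH. PHMB could flocculate it and sweep up live phage, which would then settle, stick to the tube or plate as a single plaque. That would not happen in water, and a neutralizer can quench free PHMB without breaking up flocs that have already formed. Your 50-fold dilution might release them, but the validation you describe does not establish that.

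The risk most worth checking is that trapped, living phage get counted as destroyed. Before the main trials, run one exposure per isolate and compare your usual aliquot with a parallel tube neutralized in its entirety and dispersed by mixing with added salt and Tween 80, treating water controls identically. If dispersal restores plaques relative to the controls, adopt it as your sampling method. If it does not, trapping becomes a less likely explanation and you can proceed as written.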